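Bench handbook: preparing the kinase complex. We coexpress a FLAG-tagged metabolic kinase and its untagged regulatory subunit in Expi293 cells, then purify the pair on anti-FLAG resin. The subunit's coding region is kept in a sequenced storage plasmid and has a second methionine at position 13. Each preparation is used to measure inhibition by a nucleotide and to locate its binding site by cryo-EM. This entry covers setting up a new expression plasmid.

Most people would cut out the insert at convenient sites, but accompanying upstream bases can yield a shortened subunit that purifies normally without regulating.

1. Remove those bases, retaining a Kozak element and the native second residue. Evidence of harm is limited, but removal costs little.
2. Make a control starting at methionine 13, to show how truncation looks.
3. Run both complexes on a gel resolving 1.3 kDa. Expect one subunit band above the control, and check anything else by mass spectrometry.
4. Compare their inhibition before trusting negative results or unresolved termini, because absent residues can explain both.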